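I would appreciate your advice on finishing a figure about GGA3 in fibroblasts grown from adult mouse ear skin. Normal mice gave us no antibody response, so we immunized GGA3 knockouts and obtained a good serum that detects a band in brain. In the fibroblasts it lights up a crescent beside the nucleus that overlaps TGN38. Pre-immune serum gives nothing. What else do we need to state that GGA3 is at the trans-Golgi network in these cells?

That crescent may well be GGA1. Mouse dermal fibroblasts express it well but have little or no detectable GGA3, and serum from GGA3 knockouts can recognize GGA1 even though the animals make it. TGN38 overlap and a blank pre-immune control would look the same for either protein.

1. Settle expression first. Blot your ear fibroblasts next to brain for GGA1, GGA2 and GGA3. Start with 25 µg of lysate and 2–8 ng of each purified standard, adjusting the range to cover your bands.
2. Identify the serum's bands in brain. GGA3 should disappear in its knockout. A surviving band that fades in GGA1 heterozygotes and is missing from GGA1 nulls is GGA1.
3. Stain wild-type fibroblasts in parallel with those lacking each protein. A crescent retained without GGA3 and lost without GGA1 comes from GGA1.
4. If needed, adsorb the serum against purified GGA1 and validate it afresh. If GGA3 is undetectable, consider human fibroblasts, with their own knockdown controls.

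For now, describe trans-Golgi labeling that may represent GGA1, and make no claim about GGA3.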